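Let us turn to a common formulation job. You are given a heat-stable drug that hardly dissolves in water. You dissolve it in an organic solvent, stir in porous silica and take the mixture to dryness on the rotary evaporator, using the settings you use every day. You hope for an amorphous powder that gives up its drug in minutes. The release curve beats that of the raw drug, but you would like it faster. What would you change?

Many of you will say the solvent, or the amount of drug. Change the evaporation temperature first. Your everyday settings mean 40 °C under vacuum, and a cool solution saturates early. We think some drug then crystallizes before the silica can adsorb it, whereas hot solvent keeps it dissolved on its way into the pores.

Can you simply heat the bath? No, because a liquid boils at the temperature its pressure dictates. So vent the apparatus and let the solvent boil at atmospheric pressure, which for ethyl acetate means 77 °C. Wait until the visible liquid has gone, and then give the powder half an hour below 10 mbar.

With fenofibrate, expect release to improve by something like twenty percentage points, which can exceed anything a solvent swap offers. Reduce the loading only if crystals persist or return in storage.

Our knowledge here comes from one drug on one silica. For another compound, prepare it both ways, look for crystals by calorimetry and diffraction, and follow non-sink dissolution for two hours.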